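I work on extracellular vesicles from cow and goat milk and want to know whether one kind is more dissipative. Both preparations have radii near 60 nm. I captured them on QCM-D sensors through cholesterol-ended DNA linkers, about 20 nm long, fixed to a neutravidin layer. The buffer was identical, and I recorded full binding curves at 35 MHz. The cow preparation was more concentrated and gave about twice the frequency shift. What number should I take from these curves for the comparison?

**Best answer**

Use the prefactor a in ΔD = a|Δf|^0.85.

Vesicles on linkers interact through the liquid even when sparse. Their |Δf| tracks coverage, but ΔD grows only as about coverage^0.85. Dividing one by the other would make your cow vesicles look about 10% less dissipative merely because twice as many bound. Extrapolating that ratio to zero barely helps, since it never levels off in the measurable range.

Zero both channels immediately before capture. Take the binding phase from clearly above noise and drift up to the plateau, and bin it so that late points do not dominate. Check that log ΔD against log |Δf| is straight, with a slope near 0.85 for each milk. Then calculate:

a = exp[mean(ln ΔD − 0.85 ln |Δf|)]

Confirm that ΔD/|Δf|^0.85 is flat and that a holds over the range both samples cover. If their slopes disagree, compare ΔD at equal |Δf| instead.

Quote a with its exponent, units and range. The larger value means more dissipation at the same frequency shift.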